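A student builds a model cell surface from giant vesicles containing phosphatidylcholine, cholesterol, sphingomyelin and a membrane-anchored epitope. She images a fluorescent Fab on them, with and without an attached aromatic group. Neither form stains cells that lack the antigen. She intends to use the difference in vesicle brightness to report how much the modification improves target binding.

Question 1. Why might that difference overstate the improvement?

Answer. The aromatic group can bind exposed lipid without any epitope. Clean cells do not exclude this, because they carry a hydrated glycocalyx that probably shields their bilayer. She needs to examine vesicles without peptide.

Question 2. Would packing the membrane with more cholesterol help?

Answer. No. Cholesterol, like phosphatidylethanolamine, promotes the unwanted binding, probably because small headgroups cover the hydrophobic interior poorly. Sphingomyelin and phosphatidylserine lessen it.

Question 3. What should she change, and how will she know it worked?

Answer. She should keep her lipid ratios and incorporate 0 to 5 mol% DSPE-PEG2000 as an artificial coat. After scoring rim intensity over background on at least 20 peptide-free vesicles per level, she should select the first level at which the two Fabs are indistinguishable. About 3 mol% is a reasonable guess, though it rests on sparse evidence. With that coat, the intact epitope should give signal, while its alanine mutant and the blank should not. She can then make her comparison.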